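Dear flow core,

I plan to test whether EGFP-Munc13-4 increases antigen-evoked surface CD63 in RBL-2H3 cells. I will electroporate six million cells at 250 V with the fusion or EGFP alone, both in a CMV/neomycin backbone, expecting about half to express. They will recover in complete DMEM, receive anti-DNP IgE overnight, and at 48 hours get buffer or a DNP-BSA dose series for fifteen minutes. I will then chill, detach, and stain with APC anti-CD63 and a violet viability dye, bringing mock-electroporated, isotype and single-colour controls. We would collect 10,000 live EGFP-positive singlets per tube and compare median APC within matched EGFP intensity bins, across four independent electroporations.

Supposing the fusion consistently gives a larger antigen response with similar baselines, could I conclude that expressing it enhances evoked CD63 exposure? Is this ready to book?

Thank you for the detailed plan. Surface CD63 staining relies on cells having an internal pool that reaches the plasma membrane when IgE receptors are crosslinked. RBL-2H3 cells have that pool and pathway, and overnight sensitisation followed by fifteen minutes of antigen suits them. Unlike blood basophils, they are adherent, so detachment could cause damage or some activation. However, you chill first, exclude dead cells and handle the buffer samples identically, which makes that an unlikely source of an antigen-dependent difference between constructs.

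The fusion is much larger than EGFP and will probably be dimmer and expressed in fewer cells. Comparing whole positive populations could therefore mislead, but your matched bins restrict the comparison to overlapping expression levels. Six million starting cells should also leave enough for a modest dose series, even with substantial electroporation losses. Does it matter that only about half the cells will express? It would in a whole-well measurement such as β-hexosaminidase release, where untransfected cells also secrete and would roughly halve the apparent effect. Enriching with G418 can then be worthwhile even within a 48-hour experiment. You, however, will collect 10,000 live EGFP-positive singlets per tube and read CD63 on each one. Non-expressing cells fall outside that gate and never enter the medians, so they add acquisition time without diluting the effect.

Both arms share the pulse, backbone and recovery period, which controls for transfection stress, and your isotype and single-colour controls cover nonspecific binding and spillover. Similar baselines would argue against constitutive surface delivery, while the dose series reduces the risk of saturation hiding a difference. Munc13-4 could change the amount of CD63 in granules as well as their fusion, but either route fits a claim about evoked exposure.

Please book it as planned. A consistently larger antigen response with similar baselines across the four electroporations would support the conclusion that expressing EGFP-Munc13-4 enhances evoked CD63 exposure relative to EGFP alone, over the expression range you compare.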